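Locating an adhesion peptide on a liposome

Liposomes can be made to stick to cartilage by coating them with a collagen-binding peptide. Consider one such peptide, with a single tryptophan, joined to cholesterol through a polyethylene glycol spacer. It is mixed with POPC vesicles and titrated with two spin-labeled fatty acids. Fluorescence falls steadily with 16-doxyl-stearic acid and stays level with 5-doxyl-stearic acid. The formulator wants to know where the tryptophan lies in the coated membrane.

No depth follows from this result. A buried tryptophan usually responds to both probes, whereas an exposed one can respond to 16-doxyl alone, probably because that mobile group snorkels up to the interface. Assigning the stronger quencher's nominal depth can put the residue 1–2 nm too deep.

Measure its contact with water instead. Excite at 290 nm and titrate acrylamide with and without vesicles, including an untagged control. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial sharply lowers Ksv, while a surface residue should keep more than half its buffer value. Next compare spectra. Burial usually gives bluer, brighter emission, and a peak near 350 nm favors exposure.

Free peptide also looks exposed, so demonstrate binding separately, for example through a saturable change in the excitation ratio of di-8-ANEPPS-labeled vesicles. If the peptide is bound and accessible, place its tryptophan at or just above the headgroups.

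The evidence for this interpretation is narrow, and snorkeling does not fully explain the unresponsive 5-doxyl series. Check that both probes entered the membrane.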